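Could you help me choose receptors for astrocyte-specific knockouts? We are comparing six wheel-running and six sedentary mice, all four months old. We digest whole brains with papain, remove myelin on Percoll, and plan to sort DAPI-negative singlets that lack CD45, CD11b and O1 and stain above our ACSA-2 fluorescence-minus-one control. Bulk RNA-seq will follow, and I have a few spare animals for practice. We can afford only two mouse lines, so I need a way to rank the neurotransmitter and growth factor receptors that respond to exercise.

Narrow your collection gate to the ACSA-2-high population before you make any libraries. Your planned threshold also admits intermediate events, which bring neuronal and endothelial RNA. Neurons are rich in neurotransmitter receptors and vessels in growth factor receptors, so you could end up deleting a gene that astrocytes barely express.

Adult neurons mostly die during digestion, but that does not protect you. A fragment without a nucleus can carry RNA and still register as a DAPI-negative singlet, and your exclusion antibodies target neither neurons nor endothelium.

I would proceed in this order.

1. Retain your upstream gates, since myeloid Fc receptors can bind the antibody and oligodendrocytes stain weakly.
2. Split the positive events into high and intermediate populations. View each on forward versus side scatter, and let their different profiles guide the dividing line.
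3. From the spare mice, collect high-only, high-plus-intermediate and unsorted material. Run qPCR for Aldh1l1, Snap25, Syt1 and Pecam1, and raise the boundary if the last three are poorly depleted.
4. Sort only high events from runners and controls, using identical criteria.
5. Inspect log2 transcripts per million. Aldh1l1, Slc1a2 and Aqp4 should be abundant, while Snap25, Syt1, Tubb3, Pecam1, Tie1, Mog, Pdgfra and Pdgfrb should be very low.
6. Test for differential expression, then rank the significant receptors by effect size and abundance. Confirm your finalists in astrocytes by in situ hybridization before ordering mice.

If any animals have already gone through the broad gate, divide their intermediate event counts by their total collected counts. Should that fraction follow exercise group or contaminant markers, an apparent receptor change could reflect sort composition.

The support for this advice is limited to marker measurements, so your practice sort must tell you how large the contamination is. You may also lose some truly dim astrocytes, which means your ranking will describe the brightly stained ones.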